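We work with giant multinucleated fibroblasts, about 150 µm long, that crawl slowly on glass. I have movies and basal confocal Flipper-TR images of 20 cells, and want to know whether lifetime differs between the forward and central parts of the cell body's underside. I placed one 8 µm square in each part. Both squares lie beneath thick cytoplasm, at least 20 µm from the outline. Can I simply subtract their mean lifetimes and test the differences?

A quick front-minus-centre subtraction overstates a gradient when the front region touches the cell outline. On glass, the outer 1–2 µm reads high even without protrusion, probably because the optical section there includes free membrane, which reads about 0.25 ns above adhered membrane. Thin lamellipodia can mix the two surfaces farther in. Your squares, however, are at least 20 µm inside the outline, with thick cytoplasm holding the upper surface out of the section. Both sample basal membrane, so your subtraction is appropriate.

1. Confirm from each movie that the forward square lies in the direction of travel, which need not follow the long axis. Position squares by the same rule in every cell, without reference to the lifetime colours.
2. Extract a mean lifetime from each square with identical decay-fitting settings. Make sure both contain enough photons for a stable fit.
3. Calculate Δτ = τ(forward) − τ(central) for each cell. This pairing removes cell-to-cell differences in overall lifetime.
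4. Plot all 20 differences and report their mean with a 95% confidence interval.
5. Test them against zero with a one-sample t test, provided they are reasonably symmetric and free of extreme outliers. Count cells rather than pixels as observations. If the cells came from several preparations, show each preparation and account for that grouping.
6. State the separation between the squares, so that readers know the distance over which the difference was measured.

You need no border trimming or reference edge. A positive Δτ means that lifetime is longer beneath the forward part of the cell body, which in cells generally indicates higher tension. A value near zero with a narrow interval means that the two sites are similar. Keep the conclusion to those sites, since you have not sampled the membrane just behind the leading edge.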